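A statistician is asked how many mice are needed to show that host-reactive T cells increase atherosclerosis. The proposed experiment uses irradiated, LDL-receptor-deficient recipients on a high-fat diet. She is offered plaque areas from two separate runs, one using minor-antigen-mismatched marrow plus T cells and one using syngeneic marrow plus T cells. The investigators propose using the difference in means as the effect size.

Write each group mean as a marrow baseline B, plus a T-cell increment T, plus a run effect R. With m for mismatched and s for syngeneic, the proposed difference is

(Bm − Bs) + (Tm − Ts) + (R1 − R2).

Only the middle term addresses the question, and the others can reverse the sign. In LDL-receptor-deficient B6 hosts, BALB/b T cells add plaque, although BALB/b grafts can finish below separately run B6 grafts. Laboratories do not all find the same pattern, so she needs local estimates.

Transplanting concurrently removes the run term. Adding a marrow-only group for each donor lets her subtract the baselines, leaving D = Tm − Ts.

With four independent groups of n mice and common standard deviation σ, the estimate has variance 4σ²/n. For 80% power at a two-sided 5% level, n is about 32σ²/D² per group.

Closely matching marrow-only baselines would justify returning to two concurrent groups. For now, she should request a four-group pilot to estimate σ and the baseline gap, then size the study for the smallest worthwhile D.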